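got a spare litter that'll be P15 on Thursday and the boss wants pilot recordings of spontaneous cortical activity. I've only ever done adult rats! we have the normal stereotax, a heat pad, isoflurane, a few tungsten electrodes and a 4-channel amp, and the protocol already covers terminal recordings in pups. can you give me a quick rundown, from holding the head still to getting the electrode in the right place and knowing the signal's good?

Treat it as a small, soft-skulled adult prep that cools quickly.

- Induce with 3 to 4% isoflurane and operate at 1.5 to 2%, with your protocol's analgesia. Hold body temperature near 37°C.
- Skip adult ear bars. Glue a bar to the dried skull and clamp that.
- For S1, try 1.5 to 2 mm behind bregma and 4 to 4.5 mm lateral. Drill gently, keep the opening moist and put the reference over the cerebellum.
- Zero on the pia and descend in 100 µm steps to about 1,600 µm, recording 0.1 Hz to 6 kHz at 20 kHz or more. Don't scale down adult depths, as the cortex is already about adult thickness.
- Record near 1%, provided the pinch reflex stays absent.

Look for spike bursts locked to slow waves, plus a response to whisker taps. Long silences usually mean too deeply anaesthetised or too cold. A flat LFP with good spikes suggests the polarity reversal, which can be broad and deeper than in adults, perhaps 750 to 900 µm. That may vary with area and anaesthetic, so find it on your descent and record well above or below it.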